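When does a missing signal just mean "not yet"?

Dissected fly brains switch on activity genes more slowly in potassium chloride than after firing triggered by light or heat, for unknown reasons. Harvesting at the customary 60 minutes gives a feeble response, whereas 90 minutes reveals many more genes.

Dried latex films, tested by calorimetry just after wetting, seem to hold no bound water that can freeze. After a week's soaking that water shows up, probably because it needs time to penetrate.

In both, an early measurement makes a slow process look like a small capacity.

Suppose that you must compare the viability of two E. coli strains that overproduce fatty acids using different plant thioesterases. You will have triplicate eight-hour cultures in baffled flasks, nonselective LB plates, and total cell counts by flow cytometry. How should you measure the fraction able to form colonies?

This signal also takes time to develop, so stopping too soon will make the delayed look incapable.

| Case | Slow process | Early reading | False conclusion |
|---|---|---|---|
| Brain | Gene induction | 60 minutes | Few genes respond |
| Film | Water uptake | Just after wetting | No bound water freezes |
| Plate | Colony appearance | Overnight | Few cells survive |

The match stops short of supplying a fixed waiting time. Product-stressed cells can yield new colonies for about five days, probably through uneven recovery from injury, and similar strains differ in delay. The slower one is sometimes much more viable, so a shared early count could reverse their order.

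Keep several dilutions and count provisionally after a night at 37°C. Hold the plates at room temperature, protected from drying, and mark new colonies daily. Plan on five days or more, until both strains pass two consecutive days without any. Divide final CFU/mL by total cells/mL.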